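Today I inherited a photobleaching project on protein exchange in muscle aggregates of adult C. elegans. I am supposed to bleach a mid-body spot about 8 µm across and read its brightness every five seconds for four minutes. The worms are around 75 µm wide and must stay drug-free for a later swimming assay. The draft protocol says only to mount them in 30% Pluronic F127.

My curve means nothing unless I keep measuring the same spot. In gel alone, an adult moves on the order of 120 µm between my frames, so unbleached tissue could slide in and mimic recovery. Spacers of 40 µm sound kinder, but the remaining 25 µm or so is three spot widths.

I need enough friction from the glass to bring that to 1–2 µm. That takes pressing the body to half its thickness or a little less. With 30 µm polystyrene beads, compression is 1 − 30/75 = 0.6, so I should go no smaller.

I will keep the beads suspended in chilled F127, ring a 10 µL drop of worms with it, and coat the coverslip. Then I have two minutes to press down to a single layer of beads before letting it set.

Reports from other labs are uneven, so I will track unbleached aggregates first and register any small internal shifts. Washing the worms out within ten minutes should preserve swimming, which I will check against animals that were never mounted.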